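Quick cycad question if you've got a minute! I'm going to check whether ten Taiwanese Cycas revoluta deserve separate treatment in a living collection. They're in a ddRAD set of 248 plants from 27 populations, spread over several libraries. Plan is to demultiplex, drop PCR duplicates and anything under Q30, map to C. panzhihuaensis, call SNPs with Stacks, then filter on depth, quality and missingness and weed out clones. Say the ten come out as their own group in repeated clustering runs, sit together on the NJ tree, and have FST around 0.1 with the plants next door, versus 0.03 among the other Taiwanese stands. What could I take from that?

Follow one fragment from those plants. Its sequence stays put through storage and transfers, but whether it gets read depends on digestion, size selection and PCR. Libraries can therefore differ in which alleles drop out. To produce your result, though, that bias would have to survive filtering, roughly triple FST and single out ten plants. With 248 plants in several libraries, each probably holds dozens, so a batch effect should drag their library mates along. It's unlikely unless the ten were processed alone, which your sample sheet will show.

That fragment also has the same ends as every other copy of its locus, so true PCR duplicates are only recognisable with random molecular tags. Without tags, skip that step, because it would discard real depth. That would damage the whole dataset rather than pick out these ten.

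The plants' own history matters too. Removing clones takes out offsets but leaves siblings, and one family could form a cluster with an FST near 0.1. Check kinship and heterozygosity before calling them an old lineage, although a distinct family would still be worth keeping.

I'd take the result as good evidence of a real, moderately differentiated group, especially as it differs more from its neighbours than other stands do from each other. Keep the ten as separately labelled accessions, represent several unrelated plants and control pollination for seed. The clustering, tree and FST share the same SNPs, so they support a separate management unit without establishing a new taxon.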